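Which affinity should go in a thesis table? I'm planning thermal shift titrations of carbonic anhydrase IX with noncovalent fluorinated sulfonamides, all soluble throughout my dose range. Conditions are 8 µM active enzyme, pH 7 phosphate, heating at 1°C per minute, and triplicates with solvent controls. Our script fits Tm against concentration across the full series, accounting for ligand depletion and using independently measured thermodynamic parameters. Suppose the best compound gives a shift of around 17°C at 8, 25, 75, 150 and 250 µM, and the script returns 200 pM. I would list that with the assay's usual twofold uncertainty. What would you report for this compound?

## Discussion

What catches my attention is that the shift is the same at one equivalent of ligand as at about thirty. In the equilibrium model, Tm keeps rising after the native protein is saturated, because unfolding releases ligand and that becomes less favorable as its free concentration grows. From 25 to 250 µM, your free ligand rises about fourteenfold, which should add several degrees. Depletion cannot explain a flat response with that much excess.

A solubility ceiling could, but you have excluded it, and the solvent controls address an offsetting solvent effect. Covalent attachment would give just this stoichiometric plateau, yet these compounds are noncovalent. Binding to unfolded protein can also flatten the curve, although it would have to be surprisingly strong to do so from 8 µM onward.

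That leaves the question of whether the enzyme releases its ligand during the scan. Tight sulfonamide complexes can dissociate very slowly, and at 1°C per minute you cross the transition in minutes. If the complex denatures before it exchanges ligand with solution, it behaves much like a covalent adduct. The observed Tm then reflects the complex's own thermal resistance and stops tracking affinity. I think this is the likeliest explanation, and independently measured thermodynamic parameters would not rescue the fit. The true Kd could be considerably below 200 pM, though the plateau does not establish a rigorous bound.

I am confident that 200 pM with twofold uncertainty is unsupported, even if my mechanism is wrong. In the table I would write, "The Tm shift was about 17°C from 8 to 250 µM; Kd could not be determined by thermal shift, and very tight, slowly reversible binding is suspected." If you need a number, obtain it from the association rate and a competition measurement of the dissociation rate at your reporting temperature.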